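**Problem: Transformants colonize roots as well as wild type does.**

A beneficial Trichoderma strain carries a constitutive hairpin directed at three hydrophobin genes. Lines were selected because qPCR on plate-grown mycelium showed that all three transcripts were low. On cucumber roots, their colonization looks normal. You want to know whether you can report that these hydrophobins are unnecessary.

Silencing measured in one environment may not hold in another. Targets suppressed on plates can rebound in a host, sometimes beyond wild-type levels. Evidence is limited to a few pathogens, so check your strain directly.

**Remedy:** Harvest roots colonized by each candidate, wild type and an empty-vector control, early and after establishment, with at least three biological replicates. Quantify each hydrophobin transcript against fungus-specific references, relative to wild type at that harvest. Reselect lines with all three low in roots. If none qualifies, rebuild the hairpin or limit conclusions to the silenced genes.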